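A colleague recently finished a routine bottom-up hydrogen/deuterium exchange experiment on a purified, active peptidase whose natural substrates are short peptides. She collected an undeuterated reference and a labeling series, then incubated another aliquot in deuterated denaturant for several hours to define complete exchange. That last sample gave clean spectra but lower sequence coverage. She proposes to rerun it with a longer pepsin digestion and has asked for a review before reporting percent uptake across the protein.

Longer digestion will not help if the peptides were destroyed before the quench. An active protease can cut itself during full deuteration, even in 6 M guanidine. A preference for short substrates is no assurance, probably because unfolded chains become accessible to molecules that are still working. She should replace the single control with a pair.

1. Inhibit one aliquot while it is still folded. This is the essential change. With a very tight-binding covalent active-site inhibitor, she can begin at a 13-fold molar excess for 30 minutes at 25 °C, then confirm inhibition by activity assay.
2. Incubate a second aliquot with the same solvent and no inhibitor. A covalent inhibitor can shift the catalytic peptide away from its usual mass, leaving this tube as the only source of that value.
3. Dilute each into deuterated buffer containing reductant and 6 M deuterated guanidine, at the deuterium fraction used for labeling. Allow about three hours at 25 °C.
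4. Quench and analyze both exactly like the labeling series, for instance at pH 2.5 with 2 M guanidine and 20 mM DTT.
5. Compare intensities with the undeuterated reference. Self-cleavage is indicated when lost peptides contain the enzyme's primary or secondary target residues and reappear with inhibitor. Loss from both tubes suggests incomplete inhibition, aggregation or changed pepsin digestion. Shared peptides should have matching centroids. To find new termini, she can search an undeuterated mock control without cleavage restrictions.
6. Calculate 100 × (m − m0)/(mFD − m0), with m the labeled centroid, m0 the undeuterated one and mFD the fully deuterated one. Vulnerable peptides take mFD from the inhibited tube. The catalytic peptide takes it from the uninhibited tube if it survives there.
7. Report peptides with no usable control as uncorrected uptake, which remains valid for comparing states.

This advice rests on qualitative evidence from a single enzyme. The mechanism, the amount lost and the required dose remain unsettled, so her own two tubes must show whether this peptidase is affected.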